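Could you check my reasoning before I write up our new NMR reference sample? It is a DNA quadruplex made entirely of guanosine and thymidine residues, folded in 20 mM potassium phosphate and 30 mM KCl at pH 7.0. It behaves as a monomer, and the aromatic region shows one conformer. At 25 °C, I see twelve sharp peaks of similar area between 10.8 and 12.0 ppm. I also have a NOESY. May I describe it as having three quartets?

Yes, three is the right reading, and you can finish the analysis in your present buffer.

A neutral count becomes doubtful when loop cytosines can pair and stack against an outer quartet. As that pair gains and loses a proton, it can broaden the four neighboring iminos beyond detection, and you would need to titrate the folded sample to below pH 6 to look for them. Your strand contains only guanine and thymine. It cannot form a cytosine pair, and thymine does not take up a proton in this range, so that extra work is unnecessary.

Integrate the whole Hoogsteen imino region, divide by the average area of a resolved single proton, and divide again by four. Twelve equal contributions give three quartets. Next, assign the NOESY and trace the H1–H8 contacts around each layer, looking for three closed cycles of four guanines. Use a site-specific nitrogen-15 label if an assignment is ambiguous. Then report the three-quartet core along with the buffer, pH and temperature.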